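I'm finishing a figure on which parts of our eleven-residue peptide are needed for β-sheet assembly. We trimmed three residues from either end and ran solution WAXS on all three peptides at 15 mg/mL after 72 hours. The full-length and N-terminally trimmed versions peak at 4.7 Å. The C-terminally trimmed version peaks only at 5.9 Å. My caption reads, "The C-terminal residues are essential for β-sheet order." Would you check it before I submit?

Hold that claim, since β-sheet fibrils do not always produce the 4.7–4.8 Å peak. Your 5.9 Å signal could be the separation between repacked sheets, though 8–12 Å is more familiar. For now, write, "C-terminal trimming alters packing, possibly sheet stacking, without excluding β-sheets." Then collect infrared spectra in D₂O after removing trifluoroacetate, matching concentration, acidity, counterion and age. A strong, narrow band near 1620 cm⁻¹, plus fibrils in cryo-electron micrographs, would show those residues are dispensable for sheet formation. The stacking assignment would remain tentative without diffraction from aligned samples.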